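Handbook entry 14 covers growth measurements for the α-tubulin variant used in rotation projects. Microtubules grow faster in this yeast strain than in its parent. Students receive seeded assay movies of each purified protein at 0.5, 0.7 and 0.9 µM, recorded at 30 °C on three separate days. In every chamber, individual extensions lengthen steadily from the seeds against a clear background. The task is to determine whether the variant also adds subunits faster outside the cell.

The usual approach is to compare the pure proteins at the same concentrations, and its weakness is that it assumes both are measurable there. A mutant that favors assembly may instead assemble in solution at those loadings. It then needs a dilution series extending well below the wild-type range, with a 1:1 wild-type blend as the fallback. Here, both proteins elongate cleanly from seeds at every loading, so the assumption holds and the ordinary comparison is right.

1. Check the pixel size and frame interval of each movie, because an error in either rescales every rate.
2. Make kymographs using the same seed selection rule for both proteins. Choosing only the longest extensions would bias the result toward fast growth.
3. Divide the length gained by the elapsed time for each steady growth phase. Keep plus and minus ends separate, because they grow at different rates.
4. Average the plus-end rates for each protein, concentration and day. Microtubules in one chamber share any pipetting error, so the days serve as the independent repeats.
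5. Fit v = kC − b for each protein on each day, where v is growth rate and C is tubulin concentration. The slope k reflects the apparent on-rate, which is the quantity in question.
6. Compare the slopes and the rates at each matched concentration, and give their uncertainty across days. This shows whether any difference exceeds ordinary variation between sessions.
7. Report b/k as an apparent critical concentration only. It lies far outside the measured range and should not guide future loading.
8. Attribute the results to the pure proteins, and spend any spare material on repeats, since the concentration range already works.

If the variant grows like wild type, report that with its uncertainty. Growth in cells also depends on regulatory proteins and the supply of free tubulin, so it need not match growth in a chamber.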